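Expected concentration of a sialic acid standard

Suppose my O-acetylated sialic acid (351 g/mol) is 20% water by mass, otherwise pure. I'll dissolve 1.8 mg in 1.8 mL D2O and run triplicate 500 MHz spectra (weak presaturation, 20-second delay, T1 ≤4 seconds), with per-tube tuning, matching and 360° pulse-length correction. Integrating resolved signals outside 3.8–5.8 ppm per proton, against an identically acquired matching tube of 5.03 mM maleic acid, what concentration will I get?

The weighing predicts about 2.28 mM. Of the 1.8 mg, 80% is compound, giving 1.44 mg or 4.10 μmol in 1.8 mL.

The NMR value would depart from this if a proton gave a different signal in the sample tube than in the reference tube. Differences in probe loading can cause that, but tuning, matching and correcting by each tube's 360° pulse length compensate for them. Matching tubes and identical acquisition take care of the observed volume and receiver gain.

Presaturation could also reduce signals close to the water line at about 4.7 ppm. Your integrals lie at least 0.9 ppm away, or about 450 Hz, while weak presaturation mainly affects a region tens of hertz wide. The acetyl methyls near 2 ppm and maleic acid's two vinyl protons near 6.3 ppm are well clear, and these carbon-bound protons do not exchange appreciably with water during the measurement. The 20-second delay is at least five times T1, allowing more than 99% recovery in both tubes.

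These effects should leave an error of only a few percent, roughly comparable to the uncertainty in weighing 1.8 mg. The calculated value therefore holds: expect a per-proton integral about 0.45 times that of maleic acid after pulse-length correction, giving about 2.3 mM.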